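A separation rarely delivers everything to the fraction that is kept, and small differences between samples can change how much goes astray.

When tissue extracts are shaken with hexane and aqueous methanol to remove fat, some of the lipids called ceramides depart in the waste hexane. A few percent more water greatly increases that loss. Identical extracts can thus give very different signals, which analysing both layers explains.

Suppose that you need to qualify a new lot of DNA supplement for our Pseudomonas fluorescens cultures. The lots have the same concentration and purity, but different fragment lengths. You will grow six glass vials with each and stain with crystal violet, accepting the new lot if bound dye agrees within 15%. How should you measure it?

Eluting the stain also divides it between a kept and a discarded phase. The eluate corresponds to the methanol, the film to the hexane, and fragment length may shift the division as water does. Short DNA can increase the dye that resists ethanol. A lot that produces more staining could therefore give matching readings and wrongly pass.

Lipid analysts can correct their losses with an internal standard, but dye added to an eluate cannot track dye held in a film. Never pass a lot on ethanol readings alone, however precise.

1. Elute in 5 mL of ethanol for one hour.
2. Drain every vial and elute for one hour in 5 mL of 10% acetic acid.
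3. Read both fractions at 570 nm, and calculate masses from standards in each solvent.
4. Accept the lot only if the confidence interval for the difference in totals lies within 15% either way.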